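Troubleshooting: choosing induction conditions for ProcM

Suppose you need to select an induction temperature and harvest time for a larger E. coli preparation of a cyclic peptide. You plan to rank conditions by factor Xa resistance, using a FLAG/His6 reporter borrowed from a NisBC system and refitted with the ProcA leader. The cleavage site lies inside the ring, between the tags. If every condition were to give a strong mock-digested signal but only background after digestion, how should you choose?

The important detail is that FLAG came along from the NisBC construct. This reporter yields no resistant product with ProcM, even with the correct leader, so a flat result cannot rank your conditions. Widening the temperature range or redesigning the ring would leave the tag problem in place.

Rebuild the reporter with HA in the FLAG position, keeping His6, the core and the ProcA leader. That substitution brings resistance into the detectable range and gives you something to optimize, although cyclization may remain incomplete.

Repeat the induction series with the rebuilt peptide, pairing each condition with a culture lacking ProcM. Use His6 for capture and HA for detection. For every sample with a solid undigested signal, work out percent resistance by dividing the factor Xa reading by the mock reading and multiplying by 100. Set aside conditions that do no better than their enzyme-free partners. From those remaining, scale up the HA construct under the condition that best combines high resistance with a good peptide yield.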